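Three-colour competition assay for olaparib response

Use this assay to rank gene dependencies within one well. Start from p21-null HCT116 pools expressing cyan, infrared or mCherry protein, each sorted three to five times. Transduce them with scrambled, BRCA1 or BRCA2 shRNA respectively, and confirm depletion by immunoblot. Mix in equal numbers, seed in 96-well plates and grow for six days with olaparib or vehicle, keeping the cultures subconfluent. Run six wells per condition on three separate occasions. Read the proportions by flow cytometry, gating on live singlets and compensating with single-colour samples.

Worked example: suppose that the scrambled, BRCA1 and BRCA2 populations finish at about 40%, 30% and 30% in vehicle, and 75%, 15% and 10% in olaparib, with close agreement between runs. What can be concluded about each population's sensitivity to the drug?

After seeding, each cell shares its neighbours' medium and drug exposure. Subconfluence keeps it cycling, so its replication forks repeatedly meet trapped PARP. A control cell repairs much of this damage, whereas a BRCA-depleted cell more often stalls or dies. Losing p21 weakens arrest without restoring repair, and six days allows the disadvantage to accumulate.

At harvest, a dying cell may detach and be washed away or gated out, but that loss belongs to the drug response. A damaged cell that still counts as live would make the effect modestly conservative.

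A cell might also respond differently because of its fluorescent protein or sorting history. However, vehicle normalisation accounts for baseline growth, and pools from one parent are unlikely to differ severalfold specifically under olaparib.

The BRCA1-to-scrambled ratio falls from 0.75 to 0.20, giving a relative survival of 0.27. The BRCA2 ratio falls from 0.75 to 0.13, giving 0.18. Both depleted populations are therefore more sensitive than the control, with BRCA2 somewhat more affected at these knockdown levels. The scrambled population's rise to 75% shows that it fared best, although cell counts would be needed to tell how much it was itself inhibited.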